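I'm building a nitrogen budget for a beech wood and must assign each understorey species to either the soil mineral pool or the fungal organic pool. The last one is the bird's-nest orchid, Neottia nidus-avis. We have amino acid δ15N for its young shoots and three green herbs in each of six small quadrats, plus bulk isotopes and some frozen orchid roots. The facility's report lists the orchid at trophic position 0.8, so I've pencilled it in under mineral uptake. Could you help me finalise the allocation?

Reopen that assignment first, because 0.8 is also what a fungus-fed orchid would give.

The usual formula, TP = (Glu − Phe + 8.4)/7.6 + 1, assumes that phenylalanine (Phe) keeps its source's δ15N while glutamic acid (Glu) rises. In plants living on fungi, Phe can end up roughly 10–20‰ above the fungus while Glu hardly moves. The fungus raises Glu, the orchid raises Phe, and subtraction hides both changes.

1. Return to the individual Glu and Phe values. Confirm that each orchid's references are autotrophs from the same patch, about 2 × 2 m, and that the shoots were fungus-free and equally young.
2. In each quadrat, calculate εGlu = orchid Glu − mean herb Glu, and εPhe = orchid Phe − mean herb Phe. Keeping these separate matters most. Judge each against the scatter among the herbs. With ectomycorrhizal partners, about 15‰ in both is a guide, not a cutoff.
3. Analyse fungal tissue from your frozen roots, or use heavily colonised pieces as a rough proxy. The fungus should have a TP of about 2–3.
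4. Calculate orchid minus fungus for each amino acid, looking for a larger rise in Phe than in Glu. The expected size rests on little evidence, so your own measurement is valuable. A Phe mismatch does not exclude the fungus as the source.
5. Check whether bulk δ13C, δ15N and nitrogen concentration agree.

If both ε values are clearly positive and Phe shows the larger rise over the fungus, connect the orchid to the fungal organic pool. If they are near zero, mark that link as unsupported, remembering that mineral uptake can dilute a real signal.

Don't convert enrichment into a percentage, since it does not measure dependence. Run the budget across a range of fungal shares, and use tracers if you need proof of transfer.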